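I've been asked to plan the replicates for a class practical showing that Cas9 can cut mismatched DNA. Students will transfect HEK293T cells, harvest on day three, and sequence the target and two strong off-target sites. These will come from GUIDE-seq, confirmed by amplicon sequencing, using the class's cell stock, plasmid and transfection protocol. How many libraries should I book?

The count depends on the panel, and this panel is inherited from an earlier screen. That can mislead when a shortlist from one system is treated as complete for another. Cell-line GUIDE-seq hits can all be negative in primary cells given Cas9 ribonucleoprotein, while sites found only by prediction are edited. A specificity claim there needs both lists sequenced in the primary cells.

But that trouble requires a change of system, or a question that turns on rare breaks. Our cells, plasmid and delivery stay the same, and we want only two frequently cut sites, which is what GUIDE-seq finds well.

I'll use its top two confirmed hits as planned. Three independent transfections and three matched controls, each sequenced at three loci, come to eighteen libraries.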